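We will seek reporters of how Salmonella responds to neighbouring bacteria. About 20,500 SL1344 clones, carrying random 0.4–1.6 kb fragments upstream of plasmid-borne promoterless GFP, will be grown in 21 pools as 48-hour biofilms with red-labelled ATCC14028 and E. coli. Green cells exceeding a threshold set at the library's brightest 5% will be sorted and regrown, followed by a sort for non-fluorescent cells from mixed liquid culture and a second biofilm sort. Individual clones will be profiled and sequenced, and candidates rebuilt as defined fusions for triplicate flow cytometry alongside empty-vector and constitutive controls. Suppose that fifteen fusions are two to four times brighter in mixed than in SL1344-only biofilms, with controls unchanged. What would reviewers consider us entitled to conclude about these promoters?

Consider what one of your clones goes through. It competes for two days in a biofilm, is dispersed and sorted, regrows, passes through liquid culture and then faces another biofilm. Good survivors will become more common, so you might worry that the screen selects for fitness instead of expression. However, each cell has the same chromosome and carries only a short extra fragment, which will rarely confer an advantage, and it must still pass bright, dark and bright gates. More decisively, your rebuilt fusions have no history of selection, and cytometry measures their fluorescence per cell. Survival bias could cost you candidates, but it would not explain these fifteen.

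Inside the biofilm, the cell also shares oxygen and nutrients with its neighbours. Slower division could let GFP accumulate, while changes in plasmid copy number or oxygen could alter brightness without any promoter regulation. To explain your result, these effects would need to reach two- to fourfold, which should also shift the constitutive control, and it is unchanged.

During dispersal and the wait for cytometry, the cell loses its neighbours and begins adjusting transcription within minutes. Ordinary GFP persists for many hours, though, so promptly measured cells still report their time in the biofilm. Any further maturation in air also applies to the constitutive control.

Reviewers should therefore accept that these fifteen fragments contain promoters that are more active in SL1344 in this mixed biofilm than in its own biofilm, giving two- to fourfold more reporter signal at 48 hours. They are valid reporters of the response to that community. The cue could be contact, a secreted product or a change in local nutrients, and it could come from E. coli, ATCC14028 or both. Naming the responsible neighbour would take pairwise biofilms, and claiming that the genes help Salmonella compete would take mutants, but your expression conclusion needs neither.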